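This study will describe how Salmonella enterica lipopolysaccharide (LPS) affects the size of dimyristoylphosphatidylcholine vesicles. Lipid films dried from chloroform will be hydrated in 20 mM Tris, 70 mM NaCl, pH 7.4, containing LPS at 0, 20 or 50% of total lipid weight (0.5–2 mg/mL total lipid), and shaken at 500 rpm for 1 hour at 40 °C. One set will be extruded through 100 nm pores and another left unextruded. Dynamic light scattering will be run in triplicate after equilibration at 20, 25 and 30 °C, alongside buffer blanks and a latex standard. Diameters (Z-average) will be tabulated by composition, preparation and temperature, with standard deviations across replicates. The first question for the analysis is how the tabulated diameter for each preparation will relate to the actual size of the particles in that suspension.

The Z-average is an intensity-weighted hydrodynamic mean that favours large particles and represents a typical size only for one narrow population. Extruded samples should approximate this, giving meaningful diameters of roughly 100–140 nm. Shaking alone, however, leaves multilamellar vesicles up to micrometres across, probably alongside smaller mixed vesicles and LPS aggregates. Unextruded Z-averages may therefore match no actual population, however closely the replicates agree.

We will report polydispersity indices and intensity distributions for every sample, treating the Z-average as a diameter only for single peaks with an index below about 0.2. Other samples will be described as heterogeneous, with cryo-electron microscopy used where their sizes are needed.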